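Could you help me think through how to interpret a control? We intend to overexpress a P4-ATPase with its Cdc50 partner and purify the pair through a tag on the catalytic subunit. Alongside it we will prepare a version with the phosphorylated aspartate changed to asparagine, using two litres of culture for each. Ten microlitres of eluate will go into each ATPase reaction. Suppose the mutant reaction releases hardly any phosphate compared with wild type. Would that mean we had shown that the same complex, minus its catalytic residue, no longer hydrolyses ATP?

Your reactions are matched by eluate volume, which leaves open how much complex each contains. The mutant tube could give a low rate while holding hardly any flippase, so that reading alone would not establish your conclusion.

This shortage occurs with Drs2p–Cdc50p overexpressed in yeast. Its aspartate mutant, D560N, yields very little of either subunit, whereas the inactive dephosphorylation mutant E342Q purifies as well as wild type. For another flippase or host, it is a risk to check as follows.

Before growing litres, make both your aspartate mutant and the glutamate-to-glutamine change in the DGET motif. Grow two or three sequence-verified clones of each in small cultures beside wild type. Load equal amounts of membrane protein and blot for both subunits.

If every aspartate clone is weak and the glutamate clones are normal, proceed with the glutamate mutant. Disagreement between clones points to a clone or culture problem. If both mutants are equally weak, swapping gains nothing. An aspartate mutant that purifies normally is perfectly usable.

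Then run a pilot purification, and commit your two litres to a mutant that retains both subunits and is inactive.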